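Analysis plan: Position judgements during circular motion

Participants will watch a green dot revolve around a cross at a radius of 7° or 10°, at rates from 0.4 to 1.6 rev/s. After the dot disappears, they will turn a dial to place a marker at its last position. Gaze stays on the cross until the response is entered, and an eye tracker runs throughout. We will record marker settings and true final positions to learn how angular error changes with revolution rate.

Compute the signed angle between each dial setting and the dot's final position, and retain the full range of planned rates. Positive values will indicate errors in the direction of motion.

A lower speed ceiling would be needed if saccade landing points supplied the position estimates. Saccades to revolving targets fall short well before attentional tracking fails, and keeping their amplitude near 85% of the radius means staying around 20°/s or below. Here, participants answer by hand while fixating, so no saccade to the dot enters the measurement. The usual tracking limit of about 2 rev/s is the appropriate guide, and all our rates lie below it.

Use the eye recordings only to exclude trials with broken fixation or a blink at dot offset, and report exclusions by condition. Model angular error with revolution rate, radius and their interaction as fixed effects, allowing intercepts and rate slopes to vary by participant. Report the rate effect with its confidence interval, and summarise response scatter separately for each condition. No saccade gain criterion is required.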